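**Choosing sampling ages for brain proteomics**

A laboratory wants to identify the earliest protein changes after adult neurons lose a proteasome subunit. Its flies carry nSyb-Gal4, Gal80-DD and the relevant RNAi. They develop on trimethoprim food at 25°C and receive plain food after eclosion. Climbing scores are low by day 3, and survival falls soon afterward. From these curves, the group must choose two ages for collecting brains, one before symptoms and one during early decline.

Adult climbing and survival curves include any damage acquired during development. At 25°C, Gal80-DD leaves considerable nSyb-Gal4 activity despite trimethoprim, so these flies may have no healthy adult period. Sampling earlier could simply catalog the proteins of a badly developed brain.

Obtain new curves before choosing ages. Raise knockdown and control-RNAi progeny at 18°C on 1 mM trimethoprim, allowing about three weeks. Both cooling and drug are needed. At eclosion, transfer them to drug-free food at 25°C. Measure climbing on day 1 and weekly afterward. Also stain larval and day-1 brains for a direct consequence of this knockdown, such as ubiquitinated protein accumulation, since RNAi can do harm while reporters remain undetectable and eclosion looks normal.

If new adults resemble controls on both measures, take the first sample after induction is confirmed but while climbing is intact, and the second as it begins to fall. Decline may now take weeks. Include a day-1 baseline, because some leak can remain. Evidence for this regimen is narrow, so pilot it before booking the mass spectrometer.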